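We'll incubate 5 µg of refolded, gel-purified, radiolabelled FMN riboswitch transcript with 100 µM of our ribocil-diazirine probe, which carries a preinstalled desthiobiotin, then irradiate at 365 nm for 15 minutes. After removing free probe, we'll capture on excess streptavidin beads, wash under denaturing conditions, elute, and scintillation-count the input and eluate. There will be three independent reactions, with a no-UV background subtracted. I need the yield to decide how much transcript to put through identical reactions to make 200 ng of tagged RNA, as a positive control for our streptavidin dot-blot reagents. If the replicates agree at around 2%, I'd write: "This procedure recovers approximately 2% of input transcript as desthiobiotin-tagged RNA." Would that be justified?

The scintillation counter registers radiolabel that stays on the beads through washing and then elutes. The proposed sentence therefore depends on whether those counts represent tagged transcript.

Untagged RNA could stick to the beads or be held there by probe bound noncovalently in the riboswitch pocket. Denaturing washes should disrupt that binding, and the no-UV subtraction accounts for what persists. Irradiation could escape this control if it made RNA sticky by itself, but ordinary RNA absorbs negligibly at 365 nm, whereas the diazirine is activated there. Labelled free nucleotide could distort the input count, but gel purification removes it.

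At 100 µM, the probe may well react outside the binding pocket. That would matter for a claim about selective recognition, but streptavidin detects desthiobiotin wherever it is attached. A transcript carrying several tags also contributes its radioactivity only once, so multiple labelling does not inflate the recovered fraction.

Conversely, some tagged RNA could go uncounted. Competition from free probe is addressed by its removal and by the excess of beads, although handling losses, inaccessible tags and incomplete elution remain possible. These would make 2% an underestimate of crosslinking efficiency. However, the sentence claims only what the procedure recovers, and the preparative reactions will be subject to the same losses, so this is the appropriate figure for planning.

A 2% recovery from 5 µg is 100 ng per reaction. Repeating identical reactions avoids any change in light penetration or bead loading that a larger reaction might introduce.

If the three background-subtracted values agree at around 2%, the sentence is justified as written. Go ahead as planned, expecting about 200 ng of tagged RNA from 10 µg of transcript in two identical reactions.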